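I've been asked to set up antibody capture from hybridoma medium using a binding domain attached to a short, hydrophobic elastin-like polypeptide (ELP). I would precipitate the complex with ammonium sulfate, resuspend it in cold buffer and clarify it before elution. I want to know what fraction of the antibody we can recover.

My recovery depends on that precipitate dissolving. Unlike much longer versions, at least one tagged 20-repeat leucine ELP stays aggregated in PBS after heating and brief cooling to 5 °C. Reports vary by lab, and my reagent and salt are different, so I'll check. I'll mix a trial precipitate in ice-cold buffer for 30 minutes, spin cold, and run both fractions beside the starting material on a gel. If the pellet holds much antibody, I'll try briefer precipitation and bath sonication on ice, then retest binding. I'll scale up once active antibody reaches the supernatant.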